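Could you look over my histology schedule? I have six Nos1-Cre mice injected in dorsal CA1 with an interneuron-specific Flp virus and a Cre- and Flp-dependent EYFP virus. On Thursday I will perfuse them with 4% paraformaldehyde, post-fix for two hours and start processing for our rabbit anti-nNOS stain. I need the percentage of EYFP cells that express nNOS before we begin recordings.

Switch to brief fixation in 1% paraformaldehyde, and drop the 4% perfusion. Even with your short post-fix, 4% could conceal nNOS in about half the somata that would otherwise stain. The best duration is unsettled, so try immersing blocks at 4°C for one, two or four hours, keeping the shortest that preserves structure and EYFP. Include separate 4% tissue for comparison. Report each animal's percentage of EYFP somata containing nNOS as a minimum, because it omits cells with staining confined to processes. Expect real signal in pyramidal neurons as well.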